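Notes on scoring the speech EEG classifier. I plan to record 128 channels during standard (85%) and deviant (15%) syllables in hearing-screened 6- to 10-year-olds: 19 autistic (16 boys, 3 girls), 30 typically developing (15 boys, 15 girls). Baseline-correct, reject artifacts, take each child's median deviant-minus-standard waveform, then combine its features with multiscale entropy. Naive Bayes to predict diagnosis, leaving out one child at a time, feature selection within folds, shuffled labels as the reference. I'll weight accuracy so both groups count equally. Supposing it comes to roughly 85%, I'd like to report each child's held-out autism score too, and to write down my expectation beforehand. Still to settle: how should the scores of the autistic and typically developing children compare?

Let's start with what else separates these groups. Boys make up 84% of one and 50% of the other, so the classifier could be learning sex, and shuffling labels wouldn't expose that. Suppose we read sex perfectly and call every boy autistic. We get 16 of 19 and 15 of 30 right, so balanced accuracy tops out at 67%, well short of 85%. EEG reads sex imperfectly at this age, so its real contribution should be smaller. Reaching 85% means roughly 16 autistic and 26 typically developing children correct. Even if all four false positives are boys, we still classify 11 of 15 typical boys correctly.

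Next, could leaving one child out distort the scores? The prior odds are 18/30 for a held-out autistic child and 19/29 for a typical one. That is a shift of about 9% in the wrong direction, tiny beside the likelihood ratios this accuracy implies. Those ratios will probably be exaggerated, since naive Bayes counts correlated features as independent, pushing scores toward 0 and 1.

We should therefore expect clearly higher scores in the autistic children, with about 16 of 19 above the threshold and 25 or 26 of 30 typical children below it. Scores will probably cluster near the extremes, with a few confident errors, and the separation should persist among boys alone. We should report them as classifier scores, since they measure neither calibrated probability nor severity.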